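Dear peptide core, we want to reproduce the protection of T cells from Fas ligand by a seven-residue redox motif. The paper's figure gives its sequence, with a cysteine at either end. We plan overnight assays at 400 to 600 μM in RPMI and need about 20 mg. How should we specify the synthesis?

A figure label is seldom a complete chemical description, and working from one can yield a relative of the intended compound with different effects. Yours may omit terminal caps, which we wouldn't add unless asked. Short peptides ending in cysteines can protect lymphocytes when capped, yet seriously damage them otherwise. The details of that toxicity are poorly established, but at your doses we'd expect free-ended material to kill cells, making the paper seem irreproducible.

Please check the termini in the methods, and request N-acetylation and C-amidation for both the peptide and a cysteine-to-serine control. Your certificates should read Ac- and -NH2. Reduce the peptide before use, equalise reductant in the controls, and run an overnight series from 10 to 600 μM without Fas ligand. Take forward only those concentrations at which viability stays around 90% or higher.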